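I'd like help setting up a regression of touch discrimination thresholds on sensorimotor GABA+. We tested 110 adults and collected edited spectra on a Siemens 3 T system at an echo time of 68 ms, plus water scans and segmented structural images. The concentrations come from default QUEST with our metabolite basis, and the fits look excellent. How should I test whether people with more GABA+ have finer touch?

Validate your predictor before regressing. With macromolecules missing from the basis, excellent-looking fits can mean GABA has swallowed them plus a separate 3.2 ppm feature, which could weaken your association.

Display the mean GABA component. If it extends over 3.2 ppm, refit with constrained widths, a stiff baseline and a two-proton Gaussian at 3.0 ppm (14 Hz at half maximum). Sum that with GABA and inspect again, tolerating residual peaks. As an indirect check, compare how each version's water-referenced, tissue-uncorrected values rise with grey matter fraction, using rank correlation. Fix your choice, then regress thresholds on GABA+, adjusting for tissue composition.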